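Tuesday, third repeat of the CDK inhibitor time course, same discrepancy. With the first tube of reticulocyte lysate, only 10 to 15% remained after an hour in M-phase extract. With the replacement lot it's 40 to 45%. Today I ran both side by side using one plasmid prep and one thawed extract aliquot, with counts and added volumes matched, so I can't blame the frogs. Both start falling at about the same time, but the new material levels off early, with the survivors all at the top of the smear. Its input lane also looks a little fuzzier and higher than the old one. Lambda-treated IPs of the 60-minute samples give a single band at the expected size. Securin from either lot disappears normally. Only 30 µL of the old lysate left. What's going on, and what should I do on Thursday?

My best bet is that the new lysate phosphorylates more of my protein during translation, and that this gives it a head start towards a hyperphosphorylated, degradation-resistant state in the extract. That fits the higher, fuzzier input and the survivors at the top of the smear. Normal securin loss argues against general inhibition. The lambda result shows that the survivors are full length and phosphorylated, but not that phosphorylation protects them, and I haven't tested the input, which is where the lots first differ.

On Wednesday I'll translate with both lots, spending only 12.5 µL of the old lysate and freezing the rest in single-use portions. I'll treat some of each product with alkaline phosphatase on agarose beads for 30 minutes at 37°C, since soluble enzyme would carry over and upset the extract. I'll titrate the beads on the new material first and run the products beside plain-bead mocks, ideally on Phos-tag. Both should collapse to the same band. Every portion then goes through a desalting spin column (about 6 kDa cutoff, in 20 mM Tris-HCl, pH 7.5) to remove beads and free label.

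On Thursday I'll chase old and new, each mock-treated or dephosphorylated, in one extract at 0, 10, 20, 40, 60 and 90 minutes, summing all the forms. Lysate kinases survive the column, so each gets 2 µL in 18 µL of extract, with similar counts. An untreated sample will show whether the handling matters. If dephosphorylation alone delays the top band and brings the new material down towards the old level, I have my answer.

The runner-up is a binding partner in the new lot, such as a cyclin-CDK, that shields the inhibitor. I'll add one tube of old product mixed with unprogrammed new lysate just before the chase, keeping total lysate constant. A raised plateau there would point to something carried over, and a high-salt wash of the substrate on tag beads would be the next thing to try.

If phosphorylation is responsible, I'll make pretreatment standard for these extract assays and test alanine mutants of the candidate sites. If neither test explains it, I'll try wheat germ or bacterial protein, though these may be just as variable. Either way, I'll stick to one lot, and I won't pool plateaus across lots or assume that the old one is right, since its 10 to 15% may be the same effect.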